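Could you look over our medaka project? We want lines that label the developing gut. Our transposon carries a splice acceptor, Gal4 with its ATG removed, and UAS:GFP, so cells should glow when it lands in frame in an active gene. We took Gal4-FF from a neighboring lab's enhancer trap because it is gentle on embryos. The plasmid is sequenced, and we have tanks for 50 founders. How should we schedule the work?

Build a Gal4-VP16 version before you fill those tanks, and make it your default. Your neighbors' Gal4-FF has its own start codon. Yours will exist only as a fusion made at the trapped gene's level, which probably leaves too little activity to see. Fifty founders could give you nothing. Gal4-VP16 is toxic when overexpressed, but that harm has not been evident with zebrafish trap fusions.

The evidence comes from one zebrafish backbone, so let medaka embryos decide.

1. Inject both versions side by side, with and without transposase mRNA. Start from the zebrafish doses of about 25 pg of plasmid and 25 pg of mRNA.
2. Photograph them at a stage matching three-day zebrafish, using identical settings. Controls without transposase should be dark, and nearly all the others should contain green cells.
3. Drop Gal4-FF if it is visibly dimmer, since extra founders may not compensate.
4. Raise the brightest 20–30% from the vector that passes.

Cross the adults to a red UAS tester and keep lines showing both colors. Budget provisionally for seven founders per line, revising that after your first crosses.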